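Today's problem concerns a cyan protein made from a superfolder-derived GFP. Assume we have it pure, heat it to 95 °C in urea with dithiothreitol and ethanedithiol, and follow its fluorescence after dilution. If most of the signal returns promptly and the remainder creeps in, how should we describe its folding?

The standard move is to fit exponentials and call each one folding, which assumes that every chromophore is ready to shine. Yet with this protein and this treatment, about 10–20% of the recovery runs at the speed of maturation, the chemistry that makes a working chromophore. That portion is probably not folding at all.

So we time the chemistry separately. Heat a companion sample, 5 µM protein, with 5 mM dithionite added. That reduces the chromophore, and its return tracks oxidation, the bottleneck in maturation. Use the cyan protein itself, since its relatives mature at different speeds.

Dilute both samples a hundredfold into aerated buffer at 25 °C. Follow them for two hours or more, correcting for background and bleaching. Give the companion one exponential. Give the main sample two or three, as few as suffice, with unconstrained rates.

Now compare the slowest with the companion's. If they disagree, look for aggregation and drift before interpreting as usual. If maturation overlaps folding, assign that phase to neither. If the creep is separate and the rates agree, write "probable maturation" beside it and describe folding with what remains.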